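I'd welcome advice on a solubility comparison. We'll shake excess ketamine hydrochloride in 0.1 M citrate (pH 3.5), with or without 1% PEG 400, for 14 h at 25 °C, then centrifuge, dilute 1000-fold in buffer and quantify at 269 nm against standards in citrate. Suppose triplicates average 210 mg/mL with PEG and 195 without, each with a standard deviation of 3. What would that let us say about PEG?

The first thing to consider is whether anything besides ketamine contributes at 269 nm, since ketamine absorbs fairly weakly. Your diluted samples will contain about 200 µg/mL of drug, giving an absorbance of roughly 0.4 in a 1 cm cell, so PEG would need to add about 0.03 to explain the difference. It has no appreciable chromophore there and will be at only 0.001%, far too little even allowing for ordinary impurities. Citrate is matched in the standards.

A shift in pH could also masquerade as a PEG effect, because roughly 0.7 M drug considerably exceeds the buffer concentration. However, ketamine's pKa is about 7.5, so it stays essentially fully protonated anywhere near pH 3.5, where the salt's solubility depends little on pH. PEG might instead merely speed dissolution, but such a soluble salt, shaken in excess for 14 hours, is unlikely to remain 7% short of saturation.

The difference is 15 mg/mL with a standard error of about 2.4, giving a 95% confidence interval of roughly 8 to 22 mg/mL for separately shaken vials. You could reasonably say that 1% PEG 400 modestly increases ketamine hydrochloride solubility, by about 8%, in this citrate buffer at 25 °C. The comparison doesn't identify the mechanism or predict the gain at other PEG concentrations.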